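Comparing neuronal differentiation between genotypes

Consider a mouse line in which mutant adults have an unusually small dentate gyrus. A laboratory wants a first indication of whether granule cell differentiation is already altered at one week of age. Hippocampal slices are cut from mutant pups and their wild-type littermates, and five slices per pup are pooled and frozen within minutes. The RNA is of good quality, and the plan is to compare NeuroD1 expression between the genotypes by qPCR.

Before interpreting a stage marker, ask what happened to the tissue between the animal and the tube. When postnatal hippocampal slices are kept in culture, bulk NeuroD1 mRNA can remain close to its initial level for two weeks even as granule cell production falls by roughly nine tenths. In untreated cultures, DCX and Hes5 are the better guides.

Here the slices were frozen within minutes and spent no time in culture. Their RNA reflects the living pup, in which NeuroD1 is an established marker of differentiating progenitors. The laboratory can proceed with its plan.

First, confirm that the pools come from matching levels of the hippocampus, so that each contains comparable anatomy. Treat each pup as one biological replicate, and record its litter.

Second, remove genomic DNA and reverse transcribe equal amounts of RNA, handling both genotypes together. Include controls without reverse transcriptase and without template.

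Third, check that the NeuroD1 and reference assays each give a single product and amplify with close to 100% efficiency. Confirm that the reference gene is stable across genotypes.

Fourth, run technical replicates and average their Ct values. For each pup, calculate ΔCt as NeuroD1 Ct minus reference Ct. Expression as a percentage of wild type is 100 × 2^−(ΔCt − mean wild-type ΔCt).

Fifth, compare the genotypes using the ΔCt values, allowing for litter, and report the fold difference with its confidence interval.

Finally, read the result in the usual way. Lower NeuroD1 in the mutants would be consistent with reduced neuronal differentiation at this age. As with any bulk measurement, it could reflect fewer expressing cells or less transcript per cell, and counting NeuroD1-positive nuclei in fixed sections would help to separate the two. For the first indication that the laboratory wants, the planned assay is a sound choice.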